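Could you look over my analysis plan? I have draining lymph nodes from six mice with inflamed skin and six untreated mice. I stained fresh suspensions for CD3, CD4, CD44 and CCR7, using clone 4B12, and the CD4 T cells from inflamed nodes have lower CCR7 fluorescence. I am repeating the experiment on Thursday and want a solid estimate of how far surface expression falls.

First establish that it falls. Bound chemokine, especially CCL19, hinders 4B12 binding, so ligand-rich nodes can yield dim cells with undiminished surface CCR7.

On Thursday, keep cells cold and split every sample, including controls. Give half ice-cold 0.2 M acetic acid with 0.5 M NaCl, piloting 15–60 seconds, and mock-wash the rest. Neutralize immediately, wash twice and stain identically. If inflamed samples rise to match washed controls, masking is likely.

Results vary between laboratories, so check beforehand that your wash restores staining on CCL19-loaded cells without harming unloaded ones.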